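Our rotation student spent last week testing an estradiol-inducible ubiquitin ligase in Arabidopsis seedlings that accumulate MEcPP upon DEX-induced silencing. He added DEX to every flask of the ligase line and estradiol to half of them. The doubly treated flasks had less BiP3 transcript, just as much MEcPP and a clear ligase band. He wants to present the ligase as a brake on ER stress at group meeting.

That conclusion has to wait for the parental silencing line given both inducers. Estradiol can blunt BiP3 induction with no ligase construct present, and unchanged MEcPP does not rule this out. He should run parent and ligase line together on DEX, each with estradiol or vehicle, before spending flasks on unstressed controls. Using Ct(reference) − Ct(BiP3), he should subtract the parent's estradiol response from the ligase line's and test that interaction. Only an additional drop supports a brake. Evidence on estradiol's effect is slim, but his parental flasks will measure it.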